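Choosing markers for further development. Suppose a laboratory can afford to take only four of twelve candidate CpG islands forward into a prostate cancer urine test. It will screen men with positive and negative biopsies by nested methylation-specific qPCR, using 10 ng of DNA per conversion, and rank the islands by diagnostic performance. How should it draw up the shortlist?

The usual screen uses one assay per island, which risks discarding good markers. In low-input urine, assays on different regions and strands of an island often detect different patients.

Design a forward-strand and a reverse-strand assay on separate regions of each candidate. Score the island once, as positive when either amplifies. Sensitivity rises by a few to about 25 percentage points over the better assay, usually at a smaller cost in specificity. Choose the four islands on their combined calls, weighing the cancers detected against the false positives.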